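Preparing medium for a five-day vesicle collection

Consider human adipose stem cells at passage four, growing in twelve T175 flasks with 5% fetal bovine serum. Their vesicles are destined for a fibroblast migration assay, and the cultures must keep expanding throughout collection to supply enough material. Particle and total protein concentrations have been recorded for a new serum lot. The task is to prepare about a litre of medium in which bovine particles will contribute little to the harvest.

Begin with polyethylene glycol (PEG) precipitation. Although 100 kDa ultrafiltration gives very clean serum, expect it to cost nearly nine tenths of the protein and about half the TGFβ activity. Stem cells can consequently grow slowly and yield fewer vesicles while viability remains normal. Using 10% filtrate is an unreliable remedy. PEG clears particles about equally well and leaves around half the protein.

1. Make a sterile 50% w/v solution of PEG 6000.
2. Calculate stock volume as serum volume × c/(50 − c), where c is the final PEG percentage. For the starting value of 10%, mix 15 mL into 60 mL of serum.
3. Store the mixture at 4°C overnight.
4. Spin for 30 minutes at 1,500 × g and discard the pellet.
5. Sterile-filter the supernatant and use 50 mL per litre of finished medium. This supplies 4% original serum and at most 0.5% PEG.
6. Remeasure particles and protein for every lot, correcting for dilution. Divide the percentage of particles removed by the percentage of protein lost, expecting roughly two. If too many particles remain, try 10–16% PEG and take the lowest level that suffices, since protein loss rises with it.
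7. Follow cell numbers for the full five days against untreated serum at a matched concentration. This is the most important check, because a viability stain cannot show that division has stalled.
8. Process conditioned and cell-free media identically. The difference between their counts estimates yield, and the ratio indicates purity. Both counts can include lipoproteins and aggregates.
9. Run the cell-free preparation and a PEG-only control in the migration assay.

This procedure has narrow support, confined to one stem cell type at 5% supplementation. The influence of residual PEG on vesicle formation, cargo and uptake is unknown. Where PEG cannot be accepted, dilute serum to 25% and ultracentrifuge at 120,000 × g for 18 hours. This can also preserve growth, but leaves more bovine background.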